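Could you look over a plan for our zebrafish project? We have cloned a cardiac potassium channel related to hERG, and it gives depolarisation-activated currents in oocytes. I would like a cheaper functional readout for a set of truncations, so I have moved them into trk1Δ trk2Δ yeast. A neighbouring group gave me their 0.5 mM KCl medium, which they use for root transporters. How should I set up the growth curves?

Change the potassium first. That recipe suits efficient uptake proteins, and could make your intact channel look as dead as any truncation. Depolarisation-activated channels are probably mostly closed in yeast. Human hERG needs roughly 5–10 mM, although labs' results are mixed and you must establish your own channel's range.

Begin with only the intact channel and empty vector. Grow them with 100 mM KCl, wash well, and start at OD 0.05 in inducing medium, buffered to pH 6.0 without potassium. Supply 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl and follow growth at room temperature for four to five days.

Fit ln(blank-corrected OD) against time and subtract the vector slope from the channel slope. Keep the concentration with the biggest repeatable gap while vector barely grows. Expect it just under the point where vector takes off.

Test the truncations there beside both controls, with 100 mM wells as a health check. If no concentration separates the controls, this assay cannot score your truncations.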